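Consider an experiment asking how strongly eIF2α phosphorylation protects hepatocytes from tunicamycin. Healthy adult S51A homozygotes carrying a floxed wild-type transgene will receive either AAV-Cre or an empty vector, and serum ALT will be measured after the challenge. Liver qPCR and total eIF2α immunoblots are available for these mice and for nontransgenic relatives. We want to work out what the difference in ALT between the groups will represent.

Set endogenous protein, all mutant, to 1 and assume it stays constant. If total protein is R, the transgene supplies R − 1, giving a wild-type share of (R − 1)/R. Matching a heterozygote's nominal half requires R = 2, which even manyfold mRNA may not deliver.

The comparison may therefore contrast partial with complete loss, and both can be lethal under stress. Use Cre-free heterozygous carrier littermates as controls, analyzing rescued homozygotes separately. Because no protective share is established, pilot signaling, injury, and survival for the full duration with humane endpoints.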